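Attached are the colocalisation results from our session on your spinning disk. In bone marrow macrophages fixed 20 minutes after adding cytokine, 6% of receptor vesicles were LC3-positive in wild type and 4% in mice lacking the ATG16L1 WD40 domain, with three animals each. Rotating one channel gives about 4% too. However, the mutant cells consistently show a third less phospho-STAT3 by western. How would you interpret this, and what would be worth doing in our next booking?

Going by the numbers in your message, there is no convincing LC3 recruitment in either genotype at this time point. The mutant sits at chance and wild type is only two points above it, which three animals are unlikely to resolve. That leaves a WD40-dependent effect open, because there was almost no wild-type signal to lose. The phospho-STAT3 reduction may well be real, but these images cannot link it to LC3.

My first suspicion is that the encounter is too brief to catch with cytokine alone. If this is the IL-10 receptor, bafilomycin A1 pretreatment can reveal WD40-dependent overlap, probably by slowing trafficking and degradation, though it may not carry over to primary macrophages or other receptors. Next is detection, as a little LC3 on an endosome is easily hidden by the cytosolic pool or extracted by Triton. The third possibility is that the domain affects signalling through receptor levels or uptake, without much LC3 recruitment.

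Before booking, measure surface receptor by flow cytometry at rest and after stimulation. Also blot phospho-STAT3 against total STAT3 over a time course, using a submaximal cytokine dose as well as your usual one. Less starting receptor could explain the western by itself, while the time course separates a weaker response from a delayed one.

For the booking, I would pilot wild-type cells with and without bafilomycin (try 75 to 100 nM for one to two hours, then keep it in with the cytokine). Fix at 0, 5, 10, 20 and 40 minutes and permeabilise with 0.05% saponin, with EEA1 as a third channel. Add a drug-only coverslip, since ordinary autophagosomes accumulate too. Include both genotypes fed zymosan for 30 to 60 minutes, without bafilomycin, which blocks LC3 recruitment to phagosomes. Wild-type phagosomes should acquire LC3 rings and mutant ones largely should not, which checks both your staining and the mice. Avoid using chloroquine to boost the signal, as it drives WD40-dependent LC3 lipidation itself.

Then compare genotypes under the best conditions, scoring about 30 cells per mouse blind and treating each mouse as one replicate. Report vesicles per cell too, as WD40 loss can reduce them. Calculate the rotated control within each cell's cytoplasm, since empty background understates chance overlap. If zymosan works but receptor overlap stays at chance even with bafilomycin, I would pursue receptor uptake and arrival in EEA1 endosomes, keeping live GFP-LC3 imaging as a last check for fleeting recruitment.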